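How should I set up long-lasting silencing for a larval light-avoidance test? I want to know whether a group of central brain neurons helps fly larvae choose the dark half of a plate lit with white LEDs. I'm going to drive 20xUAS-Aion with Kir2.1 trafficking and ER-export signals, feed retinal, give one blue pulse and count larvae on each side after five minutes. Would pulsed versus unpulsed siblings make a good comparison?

**Best answer:** Unpulsed Aion larvae are not necessarily normal larvae. At 20xUAS, that construct can impair behavior ahead of deliberate activation, as it does in a nociceptive pathway, so check for this in your neurons. Siblings could share a defect that your comparison would never reveal.

Start with 5xUAS, which gives enough Aion to silence. Then run unpulsed, retinal-fed animals against both driver-only and effector-only larvae.

Pay particular attention to your LEDs. White light contains blue, so the assay itself could open Aion. Rear in darkness and handle under dim red light. If the unpulsed group is abnormal, remove stray light, close the channel with 595 nm light at 7 mW/cm², and retest with as little blue in the arena as still gives avoidance in controls. If preference returns, improve the lighting arrangement. If it doesn't, weaker expression is the next thing to try, followed by the same comparison.

Once unpulsed larvae choose like the controls, test whether opening Aion reduces avoidance and closing it brings avoidance back.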